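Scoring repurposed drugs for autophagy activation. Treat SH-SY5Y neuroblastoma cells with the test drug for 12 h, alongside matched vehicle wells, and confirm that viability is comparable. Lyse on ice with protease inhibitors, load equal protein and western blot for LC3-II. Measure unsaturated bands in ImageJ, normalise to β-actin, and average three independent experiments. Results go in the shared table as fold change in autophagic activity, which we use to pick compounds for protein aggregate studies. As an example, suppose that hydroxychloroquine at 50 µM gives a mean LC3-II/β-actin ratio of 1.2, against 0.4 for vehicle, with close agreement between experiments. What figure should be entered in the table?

The LC3-II band measures how much lipidated LC3 is present at lysis. That pool grows when autophagosomes form and shrinks when lysosomes degrade them, so either faster formation or slower clearance raises it.

Hydroxychloroquine is a weak base that accumulates in lysosomes, raises their pH and impairs autophagosome fusion and degradation. At 50 µM for 12 hours, this blockade can readily account for the whole rise from 0.4 to 1.2. The same blot would appear with no activation at all, and neither comparable viability nor close agreement between experiments distinguishes the two explanations.

Measuring flux requires vehicle and drug wells each with and without saturating bafilomycin A1 for the last two to four hours. An activator increases the additional LC3-II that accumulates with bafilomycin, whereas hydroxychloroquine should shrink that difference, probably with p62 accumulating too.

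No figure for autophagic activity should be entered from these data. Record it as “3.0-fold LC3-II accumulation, consistent with lysosomal inhibition; flux not measured.” Degradative activity has most likely fallen, so scoring it as threefold activation would select a compound liable to worsen aggregate clearance. The other drugs need the same flux comparison before ranking.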